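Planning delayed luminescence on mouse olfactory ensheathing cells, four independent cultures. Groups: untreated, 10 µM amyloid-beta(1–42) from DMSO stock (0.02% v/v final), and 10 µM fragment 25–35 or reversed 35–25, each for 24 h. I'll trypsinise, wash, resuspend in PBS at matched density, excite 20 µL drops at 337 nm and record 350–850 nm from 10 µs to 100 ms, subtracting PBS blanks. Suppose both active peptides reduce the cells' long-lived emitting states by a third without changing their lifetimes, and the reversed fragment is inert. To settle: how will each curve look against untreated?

Only the 1–42 group is specified as receiving DMSO, so could solvent contribute to its change? At 0.02%, it is fivefold below the 0.1% that cultured cells routinely tolerate, and washing removes nearly all of it before excitation. An appreciable effect on emission is very unlikely.

At matched density, blank-subtracted intensity scales with the number of emitting states, while their lifetimes set the decay shape. Both the 1–42 and 25–35 curves will therefore sit at about two-thirds of untreated intensity from 10 µs to 100 ms, running parallel to it on log axes and superimposing after normalisation. The reversed 35–25 curve will overlap untreated within culture-to-culture scatter.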